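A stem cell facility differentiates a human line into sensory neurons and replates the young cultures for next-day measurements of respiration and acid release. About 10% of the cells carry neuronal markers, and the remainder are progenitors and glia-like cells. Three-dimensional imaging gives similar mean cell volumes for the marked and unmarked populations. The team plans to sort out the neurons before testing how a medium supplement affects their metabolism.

Begin with the fact that a well's rate is the sum of its cells' rates. Let f be the neuronal fraction, v the ratio of neuronal to non-neuronal cell volume, and a the corresponding ratio of activity per unit volume. Neurons contribute in proportion to f × v × a, and other cells in proportion to 1 − f. The neuronal share is therefore fva / (fva + 1 − f).

When v is very large, a small minority can dominate. This probably happens in overnight adult rat dorsal root ganglion cultures, where purification can be needless for both respiration and acidification. There, one checks by washing neurons out of sister wells and assaying the remaining cells.

Here, however, the measured volumes are similar, so v is about 1. With f = 0.1 and equal activity, the neuronal share is 10%. Neurons would need nine times their neighbors' activity merely to supply half the signal. The cell count thus gives a fair warning, and the team's plan is right. They should sort the neurons, allow equal recovery in both groups, confirm purity by staining, and compare background-corrected rates per cell on the same plate.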